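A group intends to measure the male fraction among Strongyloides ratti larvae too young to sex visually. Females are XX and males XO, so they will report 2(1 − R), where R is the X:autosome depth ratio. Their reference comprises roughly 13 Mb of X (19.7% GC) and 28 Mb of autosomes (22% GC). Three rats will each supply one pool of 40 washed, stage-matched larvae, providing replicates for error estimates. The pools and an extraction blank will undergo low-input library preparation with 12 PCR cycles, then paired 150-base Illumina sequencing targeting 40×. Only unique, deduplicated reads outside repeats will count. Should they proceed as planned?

R runs only from 1 for all females to 0.5 for all males, and the formula doubles any error in it. With 20% males, R should be 0.90. If X is underrecovered by just 5%, R becomes 0.855 and the estimate becomes 29%.

Is sequencing depth limiting? Covering 41 Mb at 40× takes about five million read pairs, making counting error in R roughly 0.1%. Forty larvae with several hundred cells each contain on the order of a nanogram of DNA, or many thousands of genomes, so complexity should suffice. Sampling the larvae matters more: at 20% males, the standard error is about six percentage points per pool and four across all three.

Could a systematic error exceed that? X is 2.3 points poorer in GC, in an already very AT-rich range where library preparation and PCR recovery can fall steeply, though results differ between labs on whether such a small gap lowers X depth. A disadvantage of only 0.5% per cycle compounds to about 6% over twelve cycles, adding roughly ten points of apparent males. The actual bias is unknown, but all three pools would share it, so their agreement would not expose it.

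Do the existing safeguards help? Stage matching limits unequal DNA contributions, the blank reveals contamination, and repeat masking limits mapping artifacts. Deduplication removes extra copies but cannot restore fragments that were never sequenced. None establishes that a sample without males gives R equal to 1.

They should proceed only with a calibration added: replicate pools of infective third-stage larvae, which are all female, prepared in the same batch with matched DNA input and cycles. If these give a ratio of 1, the formula stands. Otherwise, divide each experimental R by the female ratio before calculating the male fraction, carrying the calibration's uncertainty into the result.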